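In B-cell precursor leukemia cells, N-acetylcysteine (NAC) and 8-CPT-cAMP together cause heavy apoptosis, even without DNA damage. Expect 10–30 mM NAC with an otherwise harmless 100 μM 8-CPT-cAMP to kill from a third to most of your REH cells within a day. If you use NAC to ask whether this agonist's protection against irradiation depends on reactive oxygen species (ROS), the killing looks like lost protection and leaves your question unanswered.

The pair also kills NALM-6, 697 and primary patient cells. In REH cells, the EPAC-selective analog 8-pCPT-2′-O-Me-cAMP is lethal with NAC too.

ROS scavenging alone does not explain the killing. Calcium contributes, as does the cAMP effector EPAC1 in NALM-6 cells. The trigger may be EPAC activation or chemistry involving the chlorophenylthio group that both lethal analogs share.

NAC remains a reasonable choice in REH cells given forskolin, or 100 μM of either 8-Br-cAMP or Sp-8-Br-cAMPS, where it causes no extra killing. Activated normal blood B cells also tolerate 10 mM NAC with 100 μM 8-CPT-cAMP.

For other cells, agonists, scavengers or doses, check compatibility first. Give unirradiated cells vehicle, agonist, scavenger or both, at your working doses and matched pH, and measure propidium iodide uptake at 24 hours. Keep the pair if it causes no extra death, and otherwise change one component.

In REH cells given 8-CPT-cAMP, replace NAC with 100 μM ascorbate, which eliminates the extra killing. One workable schedule is to treat 4 × 10⁵ cells/mL with ascorbate for one hour, add 100 μM 8-CPT-cAMP, and give 10 Gy 45 minutes later. Ascorbate lowers peroxide-induced ROS, but its effect on ROS from this treatment is not established. Measure that with CellROX Green two hours after irradiation, using 25–50 μM hydrogen peroxide for 30 minutes as a positive control.

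Calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). Protection is the proportion by which the agonist lowers this value, calculated separately with and without scavenger. If a compatible scavenger reduces both ROS and protection, that supports ROS dependence, which you should confirm with a second scavenger. If ROS falls and protection persists, that argues against dependence.

Above all, keep NAC and 8-CPT-cAMP apart when testing ROS dependence in these leukemia cells, and judge toxicity from the unirradiated scavenger-agonist combination rather than from the scavenger alone.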